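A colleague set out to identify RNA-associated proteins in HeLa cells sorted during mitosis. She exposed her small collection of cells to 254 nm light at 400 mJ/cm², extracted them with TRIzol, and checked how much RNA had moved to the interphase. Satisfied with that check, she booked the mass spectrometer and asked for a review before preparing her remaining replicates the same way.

Her check cannot establish protein yield, because a few UV crosslinks can move a transcript while most of its proteins wash away. She should prepare all her discovery replicates with 0.1% formaldehyde for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. This mild fixation typically captures far more protein. Because its purity has had only limited testing, she should first verify that SRSF1 recovery requires RNase and that histone H3 and actin stay out. UV remains useful afterward for testing whether key candidates touch RNA directly.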